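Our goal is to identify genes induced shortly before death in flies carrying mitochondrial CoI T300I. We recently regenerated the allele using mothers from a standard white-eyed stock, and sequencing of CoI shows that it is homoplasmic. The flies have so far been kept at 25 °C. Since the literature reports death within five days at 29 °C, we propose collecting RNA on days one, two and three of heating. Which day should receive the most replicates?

The white-eyed mothers are the telling detail, because they probably transmitted proline at CoIII residue 109.

Your sampling schedule rests on a chain of causes. Expression before death requires a failing fly, that failure requires a defective oxidase, and the oxidase contains both CoI and CoIII from the mother. T300I causes heat lethality when CoIII has the otherwise harmless leucine 109. With the common proline, flies live essentially normally. Sequencing CoI therefore establishes only half of the required genotype, and your libraries could simply describe warm, healthy flies.

Before allocating replicates, sequence the mitochondrial coding region and compare it with the original mutant's. If you find proline, retain this line as a suppressed comparison. Remake T300I from the closest matching donor homoplasmic for leucine, checking driver stocks among the candidates. Pass its mitochondria through females, introduce transgenes through males, and confirm homoplasmy at both sites.

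Put the mutant and donor control on one nuclear background, then record a pilot survival curve. Concentrate replicates on the last day before deaths begin in that verified line.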